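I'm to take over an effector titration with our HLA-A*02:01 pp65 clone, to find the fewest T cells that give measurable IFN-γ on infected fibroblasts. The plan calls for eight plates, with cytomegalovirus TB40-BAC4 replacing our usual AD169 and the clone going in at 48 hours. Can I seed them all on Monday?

All eight could come back blank. A clone like ours can see AD169 perfectly well and make only background IFN-γ when it arrives 48 hours after TB40-BAC4. Other labs' experience is mixed, though, and engineered cells kept with TB40 from the outset respond, so I have to test our combination.

Monday gets one plate, holding TB40-BAC4, AD169, peptide-loaded and uninfected fibroblasts. I'll add the clone at infection or two days later, at matching doses, and read neat supernatant after one and two days together. I'll titrate only where TB40-BAC4 clearly beats the uninfected wells.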